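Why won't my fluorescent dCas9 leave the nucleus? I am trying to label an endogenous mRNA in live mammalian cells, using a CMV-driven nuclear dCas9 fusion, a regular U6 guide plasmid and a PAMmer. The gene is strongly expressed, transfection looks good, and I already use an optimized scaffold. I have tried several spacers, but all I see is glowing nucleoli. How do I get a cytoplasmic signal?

Images like yours tend to arise when cells make dCas9 faster than they make guide. The empty protein settles in nucleoli, while too few loaded molecules accompany mRNA outward to be seen. Swapping spacers does little for that imbalance, and an improved scaffold does not guarantee that one cassette is enough.

Increase the guide dose first. Take one spacer and build a plasmid carrying six tandem transcription units, each with its own U6 promoter, scaffold and terminator. Add a separate fluorescent transfection marker, and confirm that all the repeats survive cloning. Keep using the PAMmer.

Your CMV cells can work with this plasmid, but inducible dCas9 gives a cleaner background. Adjust induction until guide-free cells show visible nuclei and dark cytoplasm.

The explanation is inferred from where the protein sits, and single cassettes do succeed in some systems. Test it with one-, three- and six-unit versions, each with a corresponding non-targeting control. After roughly 24 hours, more units should mean fainter nucleoli and more target-dependent cytoplasmic signal. Then verify specificity with smFISH.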